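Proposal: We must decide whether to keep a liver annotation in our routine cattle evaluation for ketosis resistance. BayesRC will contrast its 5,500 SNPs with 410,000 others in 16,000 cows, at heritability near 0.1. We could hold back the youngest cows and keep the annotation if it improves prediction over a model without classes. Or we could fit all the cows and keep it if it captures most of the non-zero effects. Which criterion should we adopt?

Review: The second criterion amounts to a vote between groups of vastly different size, over signals whose origins are uncertain. When many members of the larger group echo those of the smaller, the larger can win without causing anything. Your outside SNPs echo liver variants through linkage disequilibrium, so the liver share may be depressed and a useful annotation discarded.

Even perfect coverage of 4,000 causal variants can leave BayesRC with 2,000 to 3,000 mostly tiny outside effects, and only a sixth to a third of the total inside. In other circumstances just a couple of hundred escape. A minority share therefore doesn't tell you whether signal leaked or was missed.

Adopt the prediction criterion, which measures what the evaluation needs. If you also want to interpret the counts, first simulate the trait on your training cows' genotypes with the same heritability and annotation. Run replicates with all causal variants in the liver class, then with steadily larger fractions elsewhere. List every scenario that yields your table, and don't call the annotation incomplete from counts that the liver-only scenario can reproduce.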